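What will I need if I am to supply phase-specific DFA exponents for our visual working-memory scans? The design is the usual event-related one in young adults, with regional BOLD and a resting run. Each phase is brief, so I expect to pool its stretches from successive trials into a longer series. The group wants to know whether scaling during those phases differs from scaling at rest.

Above all, I need a baseline prepared like my task series. In these experiments, joining short, phase-locked stretches generally raises the exponent above the intact task run's, so I can't interpret a difference from an uncut run as cognitive. I'll join 10 s segments in order for each phase, then cut an equal length of rest into nonoverlapping 10 s segments and shuffle those. I expect most of the task-rest gap to disappear. I'll fit the same small scales throughout and give the group each phase's difference from shuffled rest, both globally and region by region.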